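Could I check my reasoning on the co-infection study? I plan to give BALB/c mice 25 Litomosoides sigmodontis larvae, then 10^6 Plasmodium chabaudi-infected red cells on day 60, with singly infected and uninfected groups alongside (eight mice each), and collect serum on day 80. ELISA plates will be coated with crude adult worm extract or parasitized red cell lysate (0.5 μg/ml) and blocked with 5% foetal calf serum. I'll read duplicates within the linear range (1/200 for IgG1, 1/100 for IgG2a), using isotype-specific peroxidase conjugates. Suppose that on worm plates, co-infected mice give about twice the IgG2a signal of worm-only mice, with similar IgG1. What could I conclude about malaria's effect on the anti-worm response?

Consider what a B cell in one of your co-infected mice experiences. For sixty days it sits in a worm-driven, type 2 environment that favours IgG1. Then malaria brings interferon gamma, extensive polyclonal activation and switching to IgG2a. Some worm-specific cells may switch, but so will many that never met the worm. On day 80, twenty days into malaria, their antibodies should be abundant.

Now follow one of those antibodies into the well. It meets a crude mixture of conserved proteins, glycans and other worm material, and it has the whole incubation to find something that fits. If it survives the washes, your conjugate reports it as IgG2a, whatever induced it. Calf serum blocks bare plastic but does not reliably prevent this binding, and staying in the linear range does not establish specificity.

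To explain your result, malaria-induced antibodies need only contribute as much signal as the worm-only IgG2a. That is quite plausible, because the worm-only IgG2a response is likely to be modest, malaria strongly raises this isotype, and 1/100 is concentrated enough to reveal weak binding. Unchanged IgG1 offers little reassurance, since adding cross-reactive IgG2a to an unaltered anti-worm response would give exactly this pattern.

You therefore could not conclude that malaria shifts the anti-worm response towards Th1. Cross-reactive or polyreactive IgG2a is the likelier explanation for much of the increase. Run your malaria-only sera on the worm plates, where I would expect a signal well above that of uninfected mice, and titrate all groups rather than simply subtracting optical densities. Then preabsorb sera with parasitized red cell lysate, using uninfected lysate for comparison, or use a defined worm antigen that malaria-only sera do not bind. An excess that survives those checks would support a real change in anti-worm IgG2a.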